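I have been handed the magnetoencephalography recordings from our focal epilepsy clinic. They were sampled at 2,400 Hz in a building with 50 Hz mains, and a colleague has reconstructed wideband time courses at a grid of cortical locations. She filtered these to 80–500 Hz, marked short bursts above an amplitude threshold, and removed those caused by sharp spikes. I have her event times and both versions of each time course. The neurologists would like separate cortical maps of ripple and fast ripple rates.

Each burst needs a frequency before it can go on a map. Her marks only tell me that some energy got through the filter. A short oscillation spreads over many frequencies, whether it is sensed magnetically or electrically, so a large one at 70 Hz could be on her list. Spike removal would keep it, because it really oscillates. If I measured the filtered copy, or searched only from 80 Hz, I would map it as a ripple.

So I need the wideband time courses and a wider search.

1. I will cut one unfiltered second around each mark. The filtered copy supplies only its Hilbert envelope, for timing.
2. I will compute a Stockwell transform, whose Gaussian window has a standard deviation of 1/f seconds at frequency f, and read power at the envelope maximum.
3. Our mains frequency lets me search for the peak over 60–500 Hz. I will also look higher, where a peak would suggest an artifact.
4. I will locate the minimum between 40 Hz and the peak, then the nearest local maximum below it. Throughout the envelope's half-maximum width, trough power must stay under 0.8 times peak power, and peak power over 0.5 times that lower maximum. These cutoffs have little validation, so I will calibrate them on events I review by eye.
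5. I will report three rates per location: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples at 250–500 Hz. I will check ripples for a second, faster peak.

Then I will plot each patient's peak frequencies. Crowding or a sharp cutoff at 60 Hz means lowering both floors, if line noise allows. I can settle close calls against raw cycle spacing.

I cannot assume that the gamma share from implanted electrodes carries over, so I will measure ours. Gamma gets its own map, since it may also mark epileptic tissue.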